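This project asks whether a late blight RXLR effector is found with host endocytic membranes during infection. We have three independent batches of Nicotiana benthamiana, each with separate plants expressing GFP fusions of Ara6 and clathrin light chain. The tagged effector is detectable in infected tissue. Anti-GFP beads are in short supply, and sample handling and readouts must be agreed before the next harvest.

**Primary fraction.** We will immunopurify from the 30,000 × g pellet, which has first claim on beads. Discarding it to pursue small coated vesicles at 100,000 × g could lose most of the recoverable effector. The likely explanation is that plant clathrin persists as far as early endosomes, allowing the bait to retrieve larger compartments.

**Preparation.** Because few vesicles carry cargo, leaves will be inoculated densely and collected three to four days later. After detergent-free homogenization and debris removal, extracts will be spun at 30,000 × g and the resulting supernatants at 100,000 × g. Each pellet will be resuspended without detergent and given its own beads. At least one batch will have both pellets captured for both baits.

**Readouts.** For eluates representing equal leaf mass, we will report total effector signal and the ratio of effector to captured bait. These two values will confirm or overturn our choice of fraction. Crude blots will play no part in that decision, since both pellets can hold bait and effector without yielding them together. Recovery of endosomal markers is also expected from both.

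**Acceptance criteria.** We will report association only if these conditions are met.

- An identically tagged secreted protein that remains extracellular is missing from eluates, even if present in pellets.
- Capture removes the chloroplast, Golgi and endoplasmic reticulum markers that pelleting retains.
- Effector expressed in the host cytoplasm without its signal peptide co-precipitates with a known partner, but not with clathrin or Ara6.
- Fluorescent puncta take up FM4-64, and Triton X-100 disperses them while bait protein remains.

**Limits.** Support for favouring the slower pellet is qualitative and covers few effectors in one host and pathogen pair, so we assume no particular fold difference. We will not describe the effector as enclosed in vesicles without an additional test such as protease protection.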